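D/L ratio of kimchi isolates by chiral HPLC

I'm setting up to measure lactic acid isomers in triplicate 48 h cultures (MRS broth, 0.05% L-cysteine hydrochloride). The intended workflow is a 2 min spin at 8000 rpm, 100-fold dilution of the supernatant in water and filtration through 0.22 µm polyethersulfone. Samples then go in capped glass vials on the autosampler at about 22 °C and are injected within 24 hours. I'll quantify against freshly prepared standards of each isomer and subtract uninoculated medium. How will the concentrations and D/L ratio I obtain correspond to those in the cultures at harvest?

The detail that stands out is the wait of up to 24 hours at 22 °C. Some kimchi bacteria, notably Lactobacillus sakei, have a lactate racemase, and surviving cells could also ferment leftover sugar, so either activity might in principle change the sample after harvest.

For that to matter, a substantial amount of active cells or enzyme would have to reach the vial. The short spin removes most cells, and the 0.22 µm filter removes essentially all the rest. Racemase and the lactate dehydrogenases are intracellular. Any enzyme released by lysis has been sitting in acidic spent broth and is then diluted a hundredfold, along with any cofactors. A stray contaminant would start from very low numbers in a dilute, acidic solution and is unlikely to consume a measurable share of the lactate within a day.

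The chemistry is just as quiet. Lactic acid does not racemize appreciably in water at room temperature, and capped vials prevent significant evaporation. Polyethersulfone binds very little lactate and cannot distinguish the isomers. A typical culture containing roughly 5 to 20 g/L will give 50 to 200 µg/mL after dilution, so trace adsorption is negligible. The added cysteine hydrochloride falls to about 5 µg/mL, too little to disturb the separation.

Your results should therefore match the cultures at harvest within ordinary dilution and integration error, roughly a few percent, whether a vial is injected first or last. Multiply by 100 and subtract the medium blank for each isomer separately before taking the ratio. That gives the net D- and L-lactic acid produced, while the unsubtracted values give the total present in the broth. Dilution error cancels in the D/L ratio, and the workflow can be used as written.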